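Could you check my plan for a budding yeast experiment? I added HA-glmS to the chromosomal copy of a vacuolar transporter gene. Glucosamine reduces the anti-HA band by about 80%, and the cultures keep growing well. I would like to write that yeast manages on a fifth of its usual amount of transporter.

That sentence needs a measurement of the unedited strain. Inserting the cassette can itself alter expression, and anti-HA cannot detect the parent's protein.

Grow parent and tagged strains with and without glucosamine, in three biological replicates. Record growth and quantify the transporter with a native-protein antibody, normalised to loading. Divide untreated tagged by untreated parent, then multiply by the fraction left after treatment. If tagging tripled expression, your fifth would be 60% of normal. Until you have checked, claim only an 80% reduction relative to the untreated tagged strain.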